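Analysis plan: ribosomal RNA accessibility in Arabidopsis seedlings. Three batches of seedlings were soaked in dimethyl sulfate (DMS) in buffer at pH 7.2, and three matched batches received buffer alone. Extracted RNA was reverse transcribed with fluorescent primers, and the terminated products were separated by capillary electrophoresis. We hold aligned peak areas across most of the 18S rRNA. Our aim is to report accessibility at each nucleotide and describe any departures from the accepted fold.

Uridine peaks that reproducibly exceed controls will be reported as candidate pseudouridines, since this modified base appears more DMS-reactive than ordinary U. Routine filtering to A and C would hide them, so G and U will be masked only for folding. Before attributing any candidate to structure, we will treat DMS-free RNA with the carbodiimide CMCT, strip ordinary G and U adducts with alkali, and map surviving stops against a no-CMCT control. This check is necessary because support for the association is limited and mixed. Untested sites will remain possible pseudouridines, with local environment named as the alternative.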